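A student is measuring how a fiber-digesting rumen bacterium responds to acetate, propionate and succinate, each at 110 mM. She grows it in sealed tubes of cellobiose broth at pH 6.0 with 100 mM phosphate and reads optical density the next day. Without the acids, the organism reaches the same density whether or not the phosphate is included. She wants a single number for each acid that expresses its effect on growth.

Each blank-corrected reading reflects the broth, the acid, the buffer and their combination. For acid a and buffer concentration b, write

Y(a,b) = Y₀ × A(a) × B(b) × J(a,b).

Here Y₀ is growth in plain broth, A and B are the separate effects, and J is the joint effect, which equals one whenever either additive is absent.

Her acid-free check establishes B(100) ≈ 1 but says nothing about J. Dividing by the control at the same buffer level gives

R(a,b) = Y(a,b) / Y(0,b) = A(a) × J(a,b).

Thus J survives normalization. It can fall far below one, making even a stimulatory acid appear inhibitory. Evidence on when this happens is sparse, so she must measure it.

Since R(a,0) = A(a), it follows that J = R(a,b) / R(a,0). She therefore needs every acid and the control at zero added phosphate, as well as at 10, 50 and 100 mM. With three independent cultures, she can test the acid × buffer term in a model of log Y, provided growth is measurable.

The derivation assumes constant pH, so she must adjust each medium and measure its drift. One number is justified if R agrees around the weakest buffer holding pH within about 0.3 units. Otherwise, she should report each R with its final pH.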